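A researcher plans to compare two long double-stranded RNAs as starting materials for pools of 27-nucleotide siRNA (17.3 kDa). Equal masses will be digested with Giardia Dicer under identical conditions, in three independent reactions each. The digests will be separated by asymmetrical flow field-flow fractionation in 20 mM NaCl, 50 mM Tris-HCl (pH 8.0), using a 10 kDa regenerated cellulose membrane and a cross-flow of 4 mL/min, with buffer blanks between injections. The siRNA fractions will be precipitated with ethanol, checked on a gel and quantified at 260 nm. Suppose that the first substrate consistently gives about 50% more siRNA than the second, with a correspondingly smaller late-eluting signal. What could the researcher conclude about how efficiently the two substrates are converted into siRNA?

The researcher could conclude that, under these digestion conditions, Giardia Dicer converts the first substrate into siRNA more efficiently, giving about 1.5 times the yield per unit mass of RNA.

Equal masses of double-stranded RNA contain essentially equal numbers of base pairs, so both substrates offer about the same theoretical yield of 27-nucleotide products, even if their lengths differ. In this separation, small molecules elute first, and undigested or partly digested RNA elutes later. More siRNA together with less late material is therefore just what more complete cleavage should produce. The gel confirms the product size, the blanks check for carry-over, and agreement across three independent reactions argues against a chance difference in handling.

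Some siRNA might be lost through the membrane, since 17.3 kDa is not far above the nominal 10 kDa cut-off and the cross-flow drives it towards that surface. However, both pools consist of duplexes of the same size and charge, run in the same buffer, so they should suffer similar proportional losses. The same holds for ethanol precipitation. Such losses would lower both absolute yields while leaving their ratio much the same, and losing siRNA would not explain the second substrate's larger late-eluting signal.

The difference thus reflects how much of each substrate was diced in the time allowed, and the first is the better starting material for preparing siRNA by this protocol.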